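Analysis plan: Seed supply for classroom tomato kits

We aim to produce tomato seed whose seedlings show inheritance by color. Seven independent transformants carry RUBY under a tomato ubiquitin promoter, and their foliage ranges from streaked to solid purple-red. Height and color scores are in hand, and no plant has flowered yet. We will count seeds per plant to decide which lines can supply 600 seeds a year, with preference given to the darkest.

Seed counts from intensely pigmented RUBY plants need not track vigor. Deep red lettuce can thrive and make yellow pollen yet give only 0–50 selfed seeds, apparently through male sterility. Whether tomato does likewise is uncertain, so we will check each line. Starting with the first truss, we will give tagged flowers wild-type pollen and let others self. We will compare filled seeds per flower, including flowers that drop, against selfed wild type. Lines that yield well only when crossed will be maintained by crossing, and we will try a weaker cassette for kit production.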